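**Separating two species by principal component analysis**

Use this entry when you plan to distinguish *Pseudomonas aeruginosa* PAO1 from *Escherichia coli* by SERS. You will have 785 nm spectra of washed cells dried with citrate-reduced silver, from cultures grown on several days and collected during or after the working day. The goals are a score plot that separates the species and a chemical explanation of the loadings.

1. **Fix one harvest time and adjust every harvest to OD 0.3.** Pyocyanin dominates washed PAO1 spectra at 6 hours and is insignificant at 3 and 24 hours, so mixed ages can split one species into separate clusters. Density can shift the pattern too.
2. **Choose that time by comparing all three ages on three days.** Your medium may alter the schedule. Six hours usually repeats best.
3. **Wash three times in water and keep the last wash.** Medium mimics bacterial bands. Filter the wash at 0.22 µm and dry 60 µL with 80 µL of colloid.
4. **Measure it beside blank colloid and a pyocyanin standard.** Broth colour cannot replace these, since even blue-green 24-hour cultures give insignificant pigment bands. Pyocyanin seen only with cells is cell-associated. If the wash contains it, wash further and retest.
5. **Run the analysis, then overlay the loadings with pyocyanin and nucleobase standards.** A pigment axis could otherwise be mistaken for a difference in nucleobases. If the loading matches pyocyanin, report the separation as driven by cell-associated pigment at the stated harvest time.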